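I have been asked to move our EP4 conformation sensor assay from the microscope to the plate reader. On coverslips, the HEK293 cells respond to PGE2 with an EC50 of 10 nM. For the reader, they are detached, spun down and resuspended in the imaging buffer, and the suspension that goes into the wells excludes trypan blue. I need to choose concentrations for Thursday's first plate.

Will 10 nM still be a fair guide? Prostanoid receptors often lose affinity once cells are permeabilized or fragmented, and for membranes I would allow for an EC50 about 10 to 30 times higher, although laboratories differ on this. But these cells exclude trypan blue, so their plasma membranes are intact and that allowance has no place here.

I will centre the series on 10 nM as usual, using half-log steps from 0.1 nM to 1 µM plus vehicle. On the first plate, I will check the midpoint and plateau before normalizing.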